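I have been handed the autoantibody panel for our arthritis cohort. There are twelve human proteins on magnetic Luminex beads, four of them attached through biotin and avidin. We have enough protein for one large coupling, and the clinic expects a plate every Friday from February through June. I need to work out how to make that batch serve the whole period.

I cannot trust the refrigerator for five months, because individual signals could creep up or down, especially the four biotinylated ones. As soon as blocking ends, I will freeze one-plate aliquots of each region at −80°C, dark, in ordinary storage buffer. Each Friday's set gets thawed once. Six months is only a rule of thumb, and these proteins are unverified, so I will compare frozen and refrigerated beads after 24 hours and chart freshly thawed control serum by antigen throughout. I will reserve some protein for small fresh couplings if anything fails.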